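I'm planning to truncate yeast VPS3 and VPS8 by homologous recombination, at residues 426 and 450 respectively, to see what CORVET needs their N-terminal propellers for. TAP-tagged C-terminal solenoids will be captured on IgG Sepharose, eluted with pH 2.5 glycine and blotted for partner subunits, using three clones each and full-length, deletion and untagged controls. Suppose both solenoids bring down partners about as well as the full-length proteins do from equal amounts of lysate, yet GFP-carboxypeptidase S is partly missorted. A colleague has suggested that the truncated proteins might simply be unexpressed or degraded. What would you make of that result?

Let's start with what has to be on the beads. Partners reach IgG Sepharose through the tagged bait, with the untagged strain showing the background. Each CORVET complex carries one Vps3 and one Vps8, so recovering a normal amount of partner takes a roughly normal amount of assembled bait. If 90% of a solenoid were missing, we would expect a large drop in partners, unless the bait had been in great excess, in which case enough remains anyway. Absence or wholesale degradation cannot give the result we have supposed.

Could the beads saturate and hide a shortfall? Let's take roughly a thousand copies per cell and ten billion cells, which gives about 17 picomoles of bait, or a few micrograms. Fifty microlitres of resin should bind on the order of a hundred micrograms. We are comfortably below capacity, so recovery should follow the amount of complex available. A blot might miss a modest difference, but hardly a tenfold one.

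Next we can set the two timescales side by side. Capture and washing take an hour or two in diluted lysate, which favours the loss of weak interactions, so similar recovery argues for stable assembly. Meanwhile, the sorting reporter reflects repeated rounds of endosomal tethering and fusion over hours of growth. A complex can hold together perfectly well yet be recruited or tether less efficiently, giving partial missorting. The tagged full-length strains tell us whether the tag contributes, and the deletions show what complete loss looks like.

We should therefore read the result as showing that the solenoids are expressed and sufficient for incorporation into CORVET, while the propellers are needed for fully efficient sorting. Your colleague's explanation does not fit the pull-downs, and the TAP signal will show the truncated proteins' size directly. Whether the propellers help with localisation, Rab binding or tethering remains the next question.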